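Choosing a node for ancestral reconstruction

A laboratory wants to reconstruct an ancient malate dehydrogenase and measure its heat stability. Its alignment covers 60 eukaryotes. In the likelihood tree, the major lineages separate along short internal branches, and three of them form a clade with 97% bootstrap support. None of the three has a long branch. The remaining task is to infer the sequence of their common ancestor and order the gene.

Before reconstructing this ancestor, check whether the three lineages are simply the least diverged in the alignment. When faster lineages attract one another, slow ones are left grouped by retained ancestral residues. The node can have high support and yet represent a protein that never existed.

Rank divergence without using the fitted tree. Count each sequence's unique substitutions at columns invariant in all but one or two sequences. Then generate 100 random sequences of alignment length and average composition, add each separately, and record where parsimony attaches it. They tend to join divergent branches. Remove sequences or groups attracting at least 5% and repeat for about four rounds, since extreme branches mask moderate ones. Compare ranks once few taxa remain. Repeat both measures with only each remaining lineage's slowest member.

If the three consistently rank slowest, treat the node as indistinguishable from artifact, though not disproved. Reconstruct ancestors under the plausible alternative topologies too, and consult other genes before ordering. This check is heuristic and has had little testing.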